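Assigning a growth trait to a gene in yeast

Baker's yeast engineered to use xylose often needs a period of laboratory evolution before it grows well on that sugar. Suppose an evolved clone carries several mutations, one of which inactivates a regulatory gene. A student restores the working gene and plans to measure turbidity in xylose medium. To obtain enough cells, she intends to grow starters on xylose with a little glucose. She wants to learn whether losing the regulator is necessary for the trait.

The starter medium can decide the answer. Glucose lets every cell grow, but once it runs out, xylose rewards any cell that has lost the regulator again. Many mutations can inactivate a gene, and the other adaptations are already present. These suppressors pass through washing into the assay, where their growth makes the original mutation appear unnecessary.

Leave xylose out of the starters, recovery plates and stock cultures. Compare alternatives such as glucose or galactose, and choose the one that supports both strains, preserves the evolved parent's growth on xylose, and gives the least escape. This check matters because direct evidence for the precaution is narrow, and a substitute may favor the same mutants.

Start about eight cultures from separate verified colonies, treating the parent alike. Wash three times without carbon, inoculate xylose medium at OD600 0.01, and include glucose wells for viability. Plot each culture for at least five days. Viable, nongrowing revertants beside a growing parent support necessity. If a revertant grows, sequence the whole restored gene. If that is unchanged, retest isolates and sequence their genomes.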